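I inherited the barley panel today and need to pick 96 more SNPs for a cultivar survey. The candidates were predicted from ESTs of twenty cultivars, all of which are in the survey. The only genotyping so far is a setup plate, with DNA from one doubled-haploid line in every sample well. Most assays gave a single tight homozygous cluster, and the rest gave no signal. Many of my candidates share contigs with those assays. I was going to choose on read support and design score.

A single cluster appears whenever all the samples share a genotype, either because the predicted variant is false or rare, or because the samples could never have differed. Had this plate held a broad set of the discovery cultivars, I would suspect the former. I would then put those contigs last, since the reads behind one bad prediction can generate others along the alignment.

But every well held the same doubled-haploid line. Even a perfectly good SNP must give one homozygous cluster on that plate. These calls tell me that the assays produce a signal, and give me no reason to distrust the predicted variation.

So I will choose as I intended. I will rank candidates by minor-allele support across cultivars and by design score, with no deduction for sharing a contig with a single-cluster assay. Where an assay gave no signal, I will keep the contig and avoid those oligo sites. Then I will order the top 96 and let the survey show which ones vary.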